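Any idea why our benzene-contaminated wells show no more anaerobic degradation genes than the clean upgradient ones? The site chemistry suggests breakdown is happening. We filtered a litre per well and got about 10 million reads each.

Most likely your search is missing the relevant genes. Anaerobic benzene activation is poorly characterised, and many databases omit the putative carboxylase genes abcA and abcD. Add those, plus downstream bamA, and look for known degraders such as Peptococcaceae and ORM2.

Depth comes next, since at 10 million reads, a degrader making up 0.1% of cells yields roughly one read per gene at best. If raw counts are in single digits, run qPCR for those targets on your existing extracts and compare copies per litre. If hits are plentiful even in clean wells, false matches may be masking a real difference. Check that partner subunits agree in length-corrected abundance and taxonomy, and search suspect reads against NCBI nr.

If the comparison stays flat, the degraders may be attached to sediment or concentrated at the plume fringe, so try cores or in-well samplers there. Check aerobic genes too, since trace oxygen can support breakdown. Benzene carbon and hydrogen isotopes along the plume would independently test for degradation.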